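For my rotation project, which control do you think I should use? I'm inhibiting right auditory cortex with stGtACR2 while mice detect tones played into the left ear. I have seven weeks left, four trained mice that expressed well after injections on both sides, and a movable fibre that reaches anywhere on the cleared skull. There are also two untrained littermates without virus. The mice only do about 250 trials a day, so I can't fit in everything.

I would use laser-off trials as your baseline and also test left auditory cortex in the same four mice, keeping the tones in the left ear. It already expresses opsin, needs no new training, and matches the light and heating. It may not be neutral, though. Each ear projects to both hemispheres, so a smaller deficit is possible. One-sided silencing can also bias reports, toward "no" opposite the stimulus and "yes" on the same side, exaggerating the difference between sides. The evidence for that is mixed and may not extend from whiskers to hearing, so check your false alarms.

Alternate sides across days at the same power, with light on a random 25 to 30% of trials, including catch trials. That gives about 70 light trials daily, so use one or two near-threshold levels plus an easy one. Six to eight sessions per side takes about three weeks, leaving time for piloting and analysis. Compare each side's change from laser-off within each mouse, looking at hits, false alarms and d-prime. Use a masking light throughout, and ramp the laser off over 100 to 200 ms to limit rebound.

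If false alarms shift in opposite directions, borrow a splitter and second fibre and silence both sides at the same power per site. If the bias cancels, the remaining d-prime loss estimates the sensory contribution.

If both sides impair detection similarly, check for a light artefact by spending a few sessions with the fibre over a distant area without expression. Keep it several millimetres away, since stGtACR2 is very light sensitive.

I would skip the littermates. They would test light alone at the exact site, which is useful for a paper, but training them could take much of your remaining time.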